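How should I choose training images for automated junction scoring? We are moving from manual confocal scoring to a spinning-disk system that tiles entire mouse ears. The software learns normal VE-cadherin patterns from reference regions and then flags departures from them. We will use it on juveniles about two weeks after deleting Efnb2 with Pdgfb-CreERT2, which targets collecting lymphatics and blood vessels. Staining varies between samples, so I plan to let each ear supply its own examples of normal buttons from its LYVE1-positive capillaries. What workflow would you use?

Each tiled image records a connected network, in which a segment's appearance can reflect gene loss elsewhere. In the mice you describe, collector junctions are disrupted and capillary buttons also look disorganized, although the driver normally spares capillaries. The capillary change is probably secondary to the collector damage. If every ear supplies its own reference, your software will learn abnormal buttons as normal and may report that the capillaries are fine.

The essential change is to train on separate control animals. I would work in this order.

1. Breed mutants and Cre-positive littermates with intact Efnb2, both carrying a reporter such as R26-mTmG. Induce them identically.

2. Map reporter activity in the ear for your induction age, so you know which segments recombine in your hands.

3. Stain for VE-cadherin and LYVE1 in channels separate from the reporter. Handle staining variation by including both genotypes in every batch and keeping acquisition settings fixed.

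4. Build capillary masks using blind ends as well as LYVE1. Mutant collectors gain this marker, so a simple intensity threshold will mix the two vessel types.

5. Train on control capillaries, holding back some control mice for the comparison. Score matching regions from those mice and the mutants, and make any manual corrections without knowing genotype.

6. Overlay the flagged junctions on the reporter channel. Abnormalities limited to positive cells suggest local deletion. Abnormal negative capillaries suggest an indirect effect of unspecified origin, though the gene can be lost without the reporter switching on. If capillaries match controls beside damaged collectors, report no detectable spread at that time point.

Should you later run pan-lymphatic mutants through the software, analyze this capillary-sparing line alongside them before calling any defect cell-autonomous. For now, build the reference library entirely from induced control littermates and treat every mutant capillary as a test sample.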